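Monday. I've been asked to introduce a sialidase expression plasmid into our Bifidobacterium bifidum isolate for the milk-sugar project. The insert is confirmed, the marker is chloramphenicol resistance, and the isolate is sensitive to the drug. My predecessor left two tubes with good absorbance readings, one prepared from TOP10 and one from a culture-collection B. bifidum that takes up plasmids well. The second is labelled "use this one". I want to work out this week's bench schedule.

That label assumes that the same species means the same protection, and I have no methylome to support it. The collection strain could mark the wrong sequences, leaving my isolate's restriction sites open and possibly feeding a nuclease that prefers methylated DNA. Its plasmid might actually be worse than an unmethylated one. The evidence is too sparse to predict by how much. The TOP10 tube won't do as a neutral option, because it carries Dam and Dcm methylation.

My first choice would be DNA from a restriction-deficient, normally methylating derivative of this very isolate, which could be worth a hundredfold or more. We don't have one. So today's task is retransforming the confirmed plasmid into dam⁻ dcm⁻ E. coli for a fresh prep.

Once that is ready, I'll grow the isolate without oxygen in MRS containing cysteine and 0.2 M sucrose, harvesting at OD600 0.3–0.4. After chilling and two washes in cold 10% glycerol, I'll concentrate 75-fold. Each 100 µL aliquot gets 15 minutes on ice with 1 µg of DNA, within the 0.5–1.5 µg range for unmethylated plasmid. Matched DNA would need only 250 ng. I'll begin with a 1 mm cuvette, 1.5 kV and about 5 ms, expecting to adjust. Recovery is 2.5 hours in 0.9 mL of broth, anaerobically at 37°C, followed by two to three days on 10 µg/mL chloramphenicol.

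I can check the labelled tube on the same cells, using three pulses per source at equal mass plus a no-DNA control. I'll compare colonies/(µg × fraction plated), and keep that donor only if it comes out ahead of unmethylated DNA.

If everything is poor, I'll check the replicon, which no change of host can rescue. After that, I could strip recognition sites or construct a donor by putting early stop codons into the isolate's endonuclease genes, leaving methyltransferase and specificity genes alone. That is worthwhile only for enzymes with sites in my plasmid.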